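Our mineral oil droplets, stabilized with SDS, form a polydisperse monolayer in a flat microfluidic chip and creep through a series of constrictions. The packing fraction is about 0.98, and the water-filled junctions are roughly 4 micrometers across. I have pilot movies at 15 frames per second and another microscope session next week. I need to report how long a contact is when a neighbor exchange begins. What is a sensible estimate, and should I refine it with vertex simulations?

Use about 4 micrometers of flat contact, one junction width, as a provisional estimate, and refine it by imaging. The textbook picture has the flat part dwindling to nothing, but in dense, confined emulsions it can give way abruptly well before the junctions meet. Creeping flow does not prevent this, and it needs no adhesion.

Next week, film many exchanges at your present frame rate and several times faster, at two flow rates. Focus on the droplet equators and measure the packing fraction φ in each movie. For every event, trace flat length, junction width and junction center separation over time. Report their values where rapid collapse starts, with their spread and any dependence on either rate. My estimate is only an order of magnitude drawn from one emulsion system, so these traces take priority.

Vertex simulations will not help at your packing. Their cutoff on center separation is ℓ = α√((1−φ)/ρ), where ρ is droplets per area. Allowing for early collapse with α ≈ 4.4, in place of the classical 2.0, gives ℓ√ρ ≈ 0.6. Polydisperse simulations become unreliable above about 0.3.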